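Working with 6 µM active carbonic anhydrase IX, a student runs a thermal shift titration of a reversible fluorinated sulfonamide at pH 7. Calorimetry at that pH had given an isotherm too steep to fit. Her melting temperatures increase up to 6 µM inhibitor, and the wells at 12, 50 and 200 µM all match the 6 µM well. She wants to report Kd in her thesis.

**1. Tm stops rising at exactly one equivalent. Why does that matter?**

At equilibrium it should keep climbing. Dissociation may be too slow, and fitting every well could inflate Kd tenfold or more.

**2. Which points should determine her fit?**

Her ligand-depletion curve should pass through the zero and 6 µM points. Higher doses are only plotted.

**3. How can she check this lightly tested approach?**

She should repeat at pH 5 to weaken binding, then correct both constants for sulfonamide and zinc-bound water protonation. These intrinsic values should agree within roughly twofold.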